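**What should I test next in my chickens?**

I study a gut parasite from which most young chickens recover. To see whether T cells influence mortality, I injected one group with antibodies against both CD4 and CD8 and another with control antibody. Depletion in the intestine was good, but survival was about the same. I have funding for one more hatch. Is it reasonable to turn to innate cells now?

**Best answer:** Your result leaves T cells in play. The subsets can restrain each other, so birds missing just one might fare worse than birds missing both. That pattern comes from one immunodeficient mouse model and is absent in several others, so check it in chickens.

Use the hatch for simultaneous control, anti-CD4, anti-CD8, and double depletion groups, powered for the single depletions. Test each against control by log-rank at 0.05/3. Keep depleting through recovery, weigh daily, and measure late parasite burden. Move on only if all three treatments' confidence intervals rule out meaningful changes in these outcomes.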